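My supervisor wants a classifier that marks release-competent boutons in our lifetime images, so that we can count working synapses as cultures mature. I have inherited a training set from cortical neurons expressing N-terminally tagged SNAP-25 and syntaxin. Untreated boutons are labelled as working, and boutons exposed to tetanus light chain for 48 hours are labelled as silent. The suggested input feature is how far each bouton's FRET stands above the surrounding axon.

I need to think about what the silent class will look like before training anything. Losing VAMP2 stops fusion, and the post-fusion cis complexes then disappear from boutons and shafts alike. But SNAP-25 and syntaxin remain associated in boutons, at around 12%, probably as binary complexes promoted by the active zone.

That undermines the suggested feature. Subtracting the shaft from an untreated bouton removes the cis pool and leaves about 10–14 points. A silenced bouton stands about as far above its nearly empty shaft. Both classes will be hotspots, so the classifier would either fail or learn some irrelevant difference.

I'll calculate bouton minus adjacent shaft for both groups, at matched acceptor expression, to check the overlap here. I won't discard bright treated boutons as escapees if VAMP2 staining and shaft FRET are gone.

Shaft signal could flag prolonged silencing of an axon, but it can't tell me which bouton is ready to release. To count working synapses, I'll ask for a direct exocytosis readout, such as stimulated FM dye unloading.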